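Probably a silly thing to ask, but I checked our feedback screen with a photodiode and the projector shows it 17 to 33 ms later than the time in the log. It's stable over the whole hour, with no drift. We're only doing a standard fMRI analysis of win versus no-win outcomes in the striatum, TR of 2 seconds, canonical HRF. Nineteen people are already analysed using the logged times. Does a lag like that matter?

No, that lag doesn't matter for this analysis, and you don't need to redo the nineteen people. The haemodynamic response takes about five seconds to peak, and its timing varies between people and regions by a second or so. Shifting the regressor by around 25 ms will make a negligible difference to your estimates, and it applies equally to wins and no-wins.

A delay of 17 to 33 ms is one to two frames at 60 Hz, which is ordinary for a projector. Drift would have been the thing to worry about, because it can accumulate over a run, and you've ruled that out.

Keep using the logged times for the remaining participants so that everyone is treated alike, and note the measured delay in your methods. If you later add EEG or analyse saccade latencies on this setup, record the photodiode signal and take onsets from that.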